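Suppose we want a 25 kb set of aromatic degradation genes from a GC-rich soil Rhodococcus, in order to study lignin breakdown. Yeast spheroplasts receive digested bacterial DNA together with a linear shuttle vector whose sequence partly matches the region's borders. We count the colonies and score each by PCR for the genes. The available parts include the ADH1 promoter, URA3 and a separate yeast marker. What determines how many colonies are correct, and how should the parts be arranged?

Colonies arise mainly through two routes to a circular plasmid. Let R count captures, E count empty reclosures, and s be the fraction of empties surviving selection. Then:

correct fraction ≈ R / (R + sE).

Without counter-selection, s is 1 and E usually dominates. Cutting between pADH1 and URA3 makes s small, because rejoining restores sensitivity to 5-FOA. However, homology placed in that gap is limited to about 130 bp altogether, and R may then approach zero. No reduction in background can compensate for having no captures.

The length constraint concerns only the promoter-to-gene spacing. We can therefore supply about 1 kb of homology per side elsewhere, giving the order left arm, promoter, unique cut site, URA3, right arm. Double recombination replaces everything between the arms, so captures survive while s stays small.

In practice, take both arms from the same genomic fragment, retaining their order, orientation and the pathway's promoters. Combine 0.1–0.2 µg opened vector with 2–4 µg digest, and select the separate marker on 1 mg/ml 5-FOA.

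This reasoning predicts no exact rate, and the effects of arm length and position remain unseparated. Measure your own fraction by PCR at both borders and internally, confirming by digestion.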